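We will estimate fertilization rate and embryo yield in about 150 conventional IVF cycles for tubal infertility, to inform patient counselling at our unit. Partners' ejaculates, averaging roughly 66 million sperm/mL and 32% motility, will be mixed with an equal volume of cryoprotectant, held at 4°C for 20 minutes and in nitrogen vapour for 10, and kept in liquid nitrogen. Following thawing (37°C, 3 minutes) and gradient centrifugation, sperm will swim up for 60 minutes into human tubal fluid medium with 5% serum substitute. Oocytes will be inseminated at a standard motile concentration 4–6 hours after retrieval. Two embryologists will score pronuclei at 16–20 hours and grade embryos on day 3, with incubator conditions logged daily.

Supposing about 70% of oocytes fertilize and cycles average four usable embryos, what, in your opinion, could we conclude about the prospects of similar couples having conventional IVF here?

The step that might make your figures unrepresentative is freezing, which commonly costs about half the motile sperm, and your starting motility is modest. As a rough budget, a 3 mL ejaculate contains 200 million sperm, of which 63 million are motile. Perhaps 25–30 million remain motile after thawing, and recovering 5–10% through the gradient and swim-up leaves about 1–3 million. Ten oocytes at 50,000–100,000 each need 0.5–1 million, and fewer in microdrops. An occasional poor sample will fall short, but the typical one will suffice.

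The survivors could also carry membrane or DNA damage, or lose function sooner than fresh sperm. However, your preparation selects against damaged cells, the fixed motile dose compensates for those lost, and penetration generally occurs within a few hours, inside their useful lifespan. Damage large enough to alter counselling should show up as depressed fertilization or few usable embryos. A rate of 70% is within the usual range for fresh sperm, and ten oocytes giving seven zygotes and four usable embryos would be ordinary attrition. Any freezing penalty is therefore probably small, and it is already included in your figures.

You could reasonably tell similar couples with tubal infertility that, under this protocol at your unit, about seven in ten oocytes fertilize and a cycle yields around four usable day 3 embryos on average. With 150 cycles and typical variation between them, the 95% margins would be roughly four percentage points and half an embryo. Individual yield will depend strongly on age and oocyte number, so give the range and the proportion of cycles with no usable embryo too. These would be sound, reassuring laboratory expectations, while quoting a chance of live birth would require your transfer outcomes.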